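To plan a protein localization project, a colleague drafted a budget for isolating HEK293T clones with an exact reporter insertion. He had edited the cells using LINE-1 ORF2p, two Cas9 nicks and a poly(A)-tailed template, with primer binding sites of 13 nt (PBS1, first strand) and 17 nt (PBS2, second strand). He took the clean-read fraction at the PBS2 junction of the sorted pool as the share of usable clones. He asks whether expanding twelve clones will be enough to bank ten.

Remake the template with both binding sites near 30 nt, and measure the PBS1 junction before setting the clone count. The budget currently relies on the more accurate end. A short-site design can be over 95% clean at PBS2 yet only about 50% clean at PBS1. ORF2p's preference for poly(A), together with its tolerance of mismatched primers, apparently lets first-strand copying begin on the tail. Such alleles can express the reporter and survive sorting.

Assuming one insertion per clone, ten good clones would then take about twenty candidates on average. With 30 nt sites, accuracy near 80% would reduce that to about thirteen, at a similar editing rate. Both counts need a margin for chance and other defects. Stretching the sites to 50 nt is liable to make insertions rarer.

To get his own figure, he should amplify and sequence the junctions individually from independent edits. At each, accuracy equals reads without indels divided by all reads passing quality filters. Size selection and analysis must admit products that gain tens of bases or lose 40–80 bp.

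He should then compare frequent mutant alleles with the whole template RNA. Capture of the PBS1-to-tail segment, often with an A/T tract or PBS1 duplication, suggests tail priming. If that class dominates, further PBS1 length is worth trying. Deletions should be scored separately, as their source may differ, and persistent errors of other kinds justify different guides. Insertion frequency and accuracy should jointly determine the final design.

After redesign, both junctions need checking again, since payload deletions beside PBS2 are possible. Long reads covering the insertion should confirm each banked clone.

The numbers above are provisional, because supporting evidence is limited, loci differ and the mechanism has not been shown directly. He should divide ten by his measured fraction of fully correct insertions, then add spares.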